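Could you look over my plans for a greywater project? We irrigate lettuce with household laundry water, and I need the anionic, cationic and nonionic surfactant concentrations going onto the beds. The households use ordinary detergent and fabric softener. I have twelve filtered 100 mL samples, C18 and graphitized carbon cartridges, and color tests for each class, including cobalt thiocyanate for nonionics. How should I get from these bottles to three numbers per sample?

The usual approach is to extract with both sorbents, merge the eluates and test the mixture. Its flaw is that the sorbents have partly sorted compounds that spoil each other's color tests. Detergent anionics go mainly to C18 and softener cationics mainly to carbon. Merge them, and a severalfold anionic excess can erase the cationic reading. Cationics, for their part, make nonionics read high. Give each eluate its own analysis instead.

1. Run the sample through C18 and save what drains out. Apply that liquid to carbon as a second operation.
2. Wash each cartridge into a different labeled vial with 8 mL of acetonitrile. Evaporate under nitrogen, then take up each residue in about 4 mL of ultrapure water, recording the volume.
3. Test both vials for everything, because nonionics land in both and the other classes cross over somewhat. Allow 1.1 mL each for anionics and cationics and 1.5 mL for nonionics. Process blanks for both cartridges. Ethyl violet with sodium sulfate suits the anionic test, whereas methylene blue would need an interference check.
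4. Convert absorbance A with C = D × (A − A_blank)/m, where m is your calibration slope and D is any extra dilution relative to the standards.
5. Only now combine them, class by class: (C₁V₁ + C₂V₂)/V_sample, where V₁ and V₂ are the recorded volumes.
6. Add known cationic standard to a duplicate of each extract. A weak response warns that masking persists. Distrust a nonionic reading if that vial contains about as much cationic material or more.
7. Measure overall recovery with a mixed standard in a similar water, and present cationics as likely underestimates.

Support for this procedure is limited and comes from salty waters. Greywater may overload the cartridges, so check for breakthrough by extracting the final flow-through on fresh ones.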